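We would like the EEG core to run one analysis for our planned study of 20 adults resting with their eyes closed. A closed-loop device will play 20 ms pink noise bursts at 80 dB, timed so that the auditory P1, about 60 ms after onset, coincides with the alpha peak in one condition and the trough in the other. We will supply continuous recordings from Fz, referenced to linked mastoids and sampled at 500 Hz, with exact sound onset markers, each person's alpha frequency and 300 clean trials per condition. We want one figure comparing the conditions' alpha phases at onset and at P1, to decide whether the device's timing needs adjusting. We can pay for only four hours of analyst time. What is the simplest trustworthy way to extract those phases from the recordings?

The obvious method is zero-phase alpha filtering followed by a Hilbert transform, but the time scales argue against it. Assuming 10 Hz alpha, a 4 Hz passband mixes data over roughly 1/4 Hz = 250 ms, much longer than the 60 ms from onset to P1. An 80 dB burst evokes a response at Fz that contains alpha-band energy and could rival the ongoing rhythm. It could therefore bias both phases, making a well-timed device look wrong.

Having 300 trials does not help, because that bias repeats on every trial. Subtracting each condition's average also fails, because the device deliberately locks alpha to the sound, so the subtraction removes the signal of interest. A causal filter protects the onset estimate, but still admits the evoked response by P1.

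That leaves estimating phase before the sound and projecting forward, provided the projection is accurate enough. A two-cycle window is centered about 100 ms before onset, or 160 ms before P1. An assumed frequency error of 0.5 Hz gives 360 × 0.5 × 0.16 ≈ 29°, small beside the intended 180° separation. Triple that error would compromise absolute phase, although an error shared by both conditions would cancel in their difference.

The recommended plan is to fit a sine and cosine at each person's alpha frequency, plus an offset and slope, to the unfiltered two cycles ending just before each marker. Read the onset phase, then add 360° × frequency × 0.060 s. Plot each participant's circular mean by condition in two polar panels, labeled "onset" and "predicted at P1," with the targets marked. This should fit within four hours and very likely reveal substantial mistiming, although offsets below about 30° would not justify adjustment.

One precaution is to check marker spacing, which is unstated. If bursts come less than about 600 ms apart, the preceding response may contaminate the window, so the decision should rest on trials following longer gaps.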